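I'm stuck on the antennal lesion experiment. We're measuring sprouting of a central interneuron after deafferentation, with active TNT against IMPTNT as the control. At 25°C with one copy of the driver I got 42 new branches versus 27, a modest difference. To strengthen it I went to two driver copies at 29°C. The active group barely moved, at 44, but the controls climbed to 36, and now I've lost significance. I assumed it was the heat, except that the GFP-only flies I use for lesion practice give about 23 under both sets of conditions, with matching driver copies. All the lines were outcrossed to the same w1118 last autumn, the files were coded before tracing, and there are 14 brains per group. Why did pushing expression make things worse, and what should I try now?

Most likely IMPTNT is not inert, and its effect grew with dose while active TNT was already at its ceiling. Your controls went from 4 branches above GFP to 13 above, and the steady GFP counts argue against heat or extra driver alone. IMPTNT may retain some toxin activity, but a burden from the overexpressed protein could also do this, and these counts can't distinguish them.

Go back to one driver copy at 25°C. A rise from 27 to 42 is about 55%, which is a useful effect and may even be an underestimate. Run active TNT, IMPTNT and GFP-only together, with numbers set from your original variance, probably around 20 brains each. Compare both toxin lines with GFP and with each other, with confidence intervals, since any shift of IMPTNT toward active TNT hides that much of the total change. Include unlesioned animals or intact sides, where appropriate, to separate sprouting from baseline growth. If IMPTNT still sits well above GFP, try 22°C or restrict expression to the lesion period with Gal80-ts, checking that active TNT still blocks transmission.

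To find the cause, compare synaptobrevin staining or evoked transmission in IMPTNT and GFP flies at both doses. A loss at high dose points to residual activity, whereas normal transmission favours a nonspecific protein effect. Sequence the IMPTNT stock if you see a loss.

If you can't get a clean control, use neuronal synaptobrevin RNAi, or Kir2.1 against its non-conducting version, remembering that Kir2.1 tests excitability as well. You'll want Kir2.1 anyway before attributing the sprouting to lost activity, since TNT could affect growth directly through vesicle trafficking. Report both doses, since the high one shows the control's limits.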